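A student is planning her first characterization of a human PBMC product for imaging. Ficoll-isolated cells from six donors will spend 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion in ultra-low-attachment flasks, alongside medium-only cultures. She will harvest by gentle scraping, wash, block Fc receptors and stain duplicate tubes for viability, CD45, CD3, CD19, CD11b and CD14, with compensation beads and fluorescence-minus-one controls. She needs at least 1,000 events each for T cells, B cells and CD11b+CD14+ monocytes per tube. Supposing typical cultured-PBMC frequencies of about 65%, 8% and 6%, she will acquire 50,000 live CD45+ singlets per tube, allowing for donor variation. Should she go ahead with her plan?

On the assumed frequencies, 50,000 events would give roughly 32,500 T cells, 4,000 B cells and 3,000 monocytes. The monocyte target would be missed only below 2%, a threefold margin that should cover ordinary donor variation. The question is whether frequencies from ordinary cultures apply after 20 hours with the emulsion.

Perfluorocarbon is chemically inert, but its droplets are taken up unevenly. Lymphocytes generally take up relatively little, whereas monocytes can become heavily loaded. That can raise side scatter enough to push them outside routine gates. Prolonged uptake, with surfactant exposure and no serum, may also reduce survival or surface CD14. These effects would all shrink the measured CD11b+CD14+ population, which already has the smallest margin. The medium-only cultures would reveal the difference, but would not supply the missing events in labelled tubes. Surviving lymphocytes would simply fill the 50,000-event quota.

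The other handling steps are less worrying. Monocytes stick to plastic, but ultra-low-attachment flasks and gentle scraping limit that loss without exposing markers to enzymes. Dense perfluorocarbon should make loaded cells sediment readily, so they are unlikely to float away during washing. Fc blocking limits nonspecific staining, CD45 gating excludes most free droplets, and fluorescence-minus-one controls help place boundaries. T and B cells are unlikely to fall below their targets.

She should go ahead with one change to acquisition: record at least 50,000 live CD45+ singlets and continue until 1,000 CD11b+CD14+ events have been collected, counting the high-scatter cells among them. As a precaution, she should first run one donor's labelled and unlabelled cultures to confirm that monocytes remain on scale and identifiable, and to establish how many cells each tube needs. Preferential uptake by monocytes is very likely. A fall below 2% is much less certain, but plausible enough that a first characterization should not rely on the assumed 6%.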